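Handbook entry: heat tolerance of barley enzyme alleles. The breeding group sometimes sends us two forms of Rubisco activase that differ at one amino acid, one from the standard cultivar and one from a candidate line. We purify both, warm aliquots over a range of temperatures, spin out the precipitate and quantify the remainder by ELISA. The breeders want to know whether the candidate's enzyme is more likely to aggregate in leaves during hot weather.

Heating in buffer alone is customary, but it can hide weaknesses that emerge in crowded surroundings like the chloroplast's.

1. Prepare both forms with and without 30% Ficoll, because crowding favours aggregation.
2. Heat all four together for two hours, so that exposures match.
3. Chill and dilute to equal, low Ficoll before spinning, because viscosity slows pelleting.
4. Normalize to matched 4°C controls and fit midpoints. A candidate falling further below the standard in Ficoll has a weakness that buffer understates.
5. Cross-check with dextran and sucrose, because supporting evidence is sparse.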